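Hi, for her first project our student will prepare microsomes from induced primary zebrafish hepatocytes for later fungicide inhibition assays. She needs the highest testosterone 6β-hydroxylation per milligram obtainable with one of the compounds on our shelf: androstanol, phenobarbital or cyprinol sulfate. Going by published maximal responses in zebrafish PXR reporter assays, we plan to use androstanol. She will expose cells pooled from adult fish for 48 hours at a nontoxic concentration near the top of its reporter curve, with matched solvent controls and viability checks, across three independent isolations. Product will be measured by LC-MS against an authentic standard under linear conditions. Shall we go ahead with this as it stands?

Your measurement should be sound. LC-MS against an authentic standard, with the hydroxytestosterone isomers resolved, registers the product you want, and linear conditions make it a proper rate. Solvent controls and viability checks cover vehicle effects and toxicity, while three isolations address variation between pools. Residual inducer could inhibit the enzyme, although washing the cells and pelleting the microsomes should remove much of it.

The weaker link is the choice of compound. A PXR reporter registers expression from an artificial promoter, usually in a mammalian cell line and often using only the receptor's ligand-binding domain. A small response can mean a weak agonist, but it can also mean that little compound entered the cell. That matters for cyprinol sulfate, a charged bile salt that depends on uptake transporters, which most reporter lines lack and fresh hepatocytes possess. Conversely, androstanol may look strong partly because it persists in cells with little metabolic capacity. Hepatocytes readily oxidize and conjugate steroids, so a concentration near the top of the reporter curve may fall well below it during 48 hours. Phenobarbital is generally cleared more slowly and may act through signalling that the reporter misses.

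Even at equal exposure, the strongest receptor activation need not give the most active enzyme per milligram, which also depends on the native promoter, translation, haem incorporation and turnover. None of this shows that androstanol will lose, but it leaves the ranking open. Your design cannot settle it, because a reproducible twofold rise over solvent would look like success even if another bottle on the shelf gave fivefold.

Since she needs the highest activity, committing to androstanol now carries a real risk of building her project on an inferior preparation. Have her split the first isolation among all three compounds and solvent, at two or three nontoxic concentrations each as cell yield allows, and compare testosterone 6β-hydroxylation per milligram directly. Then use the winner for the three preparative isolations.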